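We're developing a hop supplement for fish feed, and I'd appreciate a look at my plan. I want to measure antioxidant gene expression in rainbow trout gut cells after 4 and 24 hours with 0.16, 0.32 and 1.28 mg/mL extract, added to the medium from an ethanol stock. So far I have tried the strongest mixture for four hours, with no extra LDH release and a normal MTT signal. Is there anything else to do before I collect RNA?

Yes, the two weaker mixtures need their own leakage tests. With ethanolic extracts, LDH release can rise and then fall again as the dose increases, possibly because damaging compounds precipitate in concentrated mixtures. You could end up interpreting membrane injury as an antioxidant response.

The essential experiment is a single run at 0.02, 0.04, 0.08, 0.16, 0.32, 0.64 and 1.28 mg/mL. This covers your working doses and reaches eightfold below them. Make the series in ethanol, then transfer identical volumes into your usual medium. Set up vehicle and complete-lysis controls for each time point.

Assay LDH at both 4 and 24 hours, because a dose tolerated briefly may fail by the next day. Follow with MTT on the same cells after washing. When the two disagree, believe the leakage, since metabolic decline may come later.

Express release as 100 × (treated − vehicle) / (lysis − vehicle) and graph it by concentration. Find the lowest dose that breaks a preset limit, for which 10% is sensible. Use only tested doses under that one, even if stronger mixtures look clean. Should 0.02 mg/mL fail, shift the series down.

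Alongside this, prepare the mixtures without cells, at your culture temperature. Read absorbance before and after a quick low-speed spin, using 370 nm for the flavonoids. Calculate 100 × (before − after) / before. Losses that increase with dose mean precipitation, so the stated concentration overstates what is dissolved. Using the cleared liquid does not solve that.

Also mix extract into a trout cell lysate and compare its LDH activity with lysate given vehicle. This detects suppression but cannot vouch for untested doses. When you harvest RNA, assay the medium from those wells as a final check.

The warning rests on limited evidence from another plant in human cells, where enzyme inhibition was not ruled out. Take your thresholds entirely from your own curves.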